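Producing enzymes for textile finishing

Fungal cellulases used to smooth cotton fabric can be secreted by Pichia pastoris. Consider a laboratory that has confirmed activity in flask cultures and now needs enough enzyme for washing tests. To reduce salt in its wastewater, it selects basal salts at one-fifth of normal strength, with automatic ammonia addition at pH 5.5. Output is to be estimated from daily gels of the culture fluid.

A medium diluted this far should receive about 5 g/L ammonium chloride at the outset, before ammonia is used to set the pH. The reason lies in a second function of phosphoric acid, which retains ammonia as ammonium during neutralization. Full-strength medium stores approximately 350 mM in this way, whereas the dilute version stores about 70 mM. Automatic base addition corrects acidity without ensuring that this store lasts.

Omitting the supplement risks rapid, complete proteolysis of the secreted enzyme. Because the loss is irreversible and can fall entirely between daily samples, monitoring cannot replace prevention. Nitrogen starvation may release proteases, but this remains a hypothesis, and the remedy should be verified for each new enzyme.

Verification requires ammonium assays and reducing gels on samples taken a few hours apart, from the start of glycerol feeding. Ammonium nearing depletion calls for prompt supplementation, and the maximum in intact enzyme marks the harvest. Dense cultures, fast methanol-utilizing strains and inductions lasting several days may require more ammonium, as well as extra phosphate, potassium and magnesium.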